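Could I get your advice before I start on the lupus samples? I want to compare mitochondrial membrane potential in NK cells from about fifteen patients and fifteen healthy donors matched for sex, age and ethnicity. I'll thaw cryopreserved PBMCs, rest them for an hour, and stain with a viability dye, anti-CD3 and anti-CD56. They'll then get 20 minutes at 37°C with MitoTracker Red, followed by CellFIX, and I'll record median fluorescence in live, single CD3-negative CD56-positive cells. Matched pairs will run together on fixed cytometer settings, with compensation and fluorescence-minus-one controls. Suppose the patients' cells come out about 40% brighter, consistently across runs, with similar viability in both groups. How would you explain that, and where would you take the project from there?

MitoTracker Red fluorescence per cell reflects how much mitochondrial material there is as well as how polarised it is. Roughly 40% more mitochondria at unchanged potential could explain your whole result. That is quite plausible in lupus, where chronic activation or impaired mitochondrial clearance could increase content. Your matching and cytometer controls wouldn't distinguish these explanations.

NK cells also pump out some mitochondrial dyes, so weaker efflux in patients, perhaps from medication, could contribute. I think that is less likely to explain everything, and a verapamil-treated aliquot would check it.

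I'd therefore report greater dye accumulation per cell, without yet calling it hyperpolarisation. Increased mitochondrial content is at least as credible, and only another measurement can separate them. Before using the patient samples, add a mass measure, such as TOM20 staining or MitoTracker Green on unfixed cells. Measure potential in live cells with non-quenching TMRM and an FCCP control, then compare the FCCP-sensitive signal relative to mass. If mass rises by about 40% and that ratio stays flat, pursue mitochondrial accumulation through imaging, biogenesis and mitophagy assays. If the ratio stays elevated, pursue hyperpolarisation with respiration and ATP synthase measurements.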